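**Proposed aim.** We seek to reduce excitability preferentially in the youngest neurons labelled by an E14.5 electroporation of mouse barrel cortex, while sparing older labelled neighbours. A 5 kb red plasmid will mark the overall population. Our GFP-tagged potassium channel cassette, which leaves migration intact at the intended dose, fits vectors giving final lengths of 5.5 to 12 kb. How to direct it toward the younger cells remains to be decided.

**Colleague's comments.** Readers will ask whether the channel disturbs migration, but your dose already answers that.

I would focus on the vector, which the paragraph treats as mere packaging. Whenever cargo is pulled through a dense network, the bulk of its carrier helps determine its range, and therefore who receives it.

Your older cells will be some way from the ventricle, while the progenitors of the youngest still touch it. The 5.5 kb version would travel much like the marker and affect the neighbours you mean to spare. You might nevertheless choose it, fearing that a big plasmid would be diluted away before the last neurons are born.

In fact, the bigger plasmid is the one skewed toward late-born, superficial neurons, leaving earlier, deeper ones with the smaller alone. Lower electrophoretic mobility is the probable cause. Since you want staggered expression, use the 12 kb version, and keep the near-matched one as a co-expression control. Verify supercoiling on an uncut gel. Use 2.4 times as much channel plasmid as marker by mass, within about 4 µg/µL overall. Promise only enrichment, because the bands will overlap, and establish the offset at P7 by comparing depths within each of several pilot animals.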